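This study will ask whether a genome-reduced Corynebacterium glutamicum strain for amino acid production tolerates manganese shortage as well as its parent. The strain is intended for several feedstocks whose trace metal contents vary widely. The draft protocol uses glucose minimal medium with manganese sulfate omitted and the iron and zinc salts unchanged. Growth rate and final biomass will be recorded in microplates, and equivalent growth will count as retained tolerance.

Equivalent growth in the draft medium will not be sufficient. In Staphylococcus aureus, the ΔrsaC growth defect under metal depletion disappears with just 1 µM iron, even when no manganese is supplied. Because a comparable weakness in C. glutamicum might escape notice, the primary comparison will exclude iron.

Both strains will be precultured overnight in metal-depleted base retaining magnesium and calcium but lacking manganese, iron and zinc. They will be diluted 1:100 into base alone, base with each omitted metal separately at 1 µM, and the draft medium. The reduced strain will be compared with its parent within each condition, provided the parent grows measurably.

A deficit that manganese reverses will be flagged even if iron also reverses it. It will be attributed specifically to manganese only with independent support, such as testing under calprotectin restriction with a manganese-starvation reporter.

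If iron or the draft medium shrinks the deficit, further testing will omit iron. If the deficit persists in the draft medium, that recipe will be retained for this strain. Tolerance will be signed off only after the iron-free comparison also shows equivalent growth.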